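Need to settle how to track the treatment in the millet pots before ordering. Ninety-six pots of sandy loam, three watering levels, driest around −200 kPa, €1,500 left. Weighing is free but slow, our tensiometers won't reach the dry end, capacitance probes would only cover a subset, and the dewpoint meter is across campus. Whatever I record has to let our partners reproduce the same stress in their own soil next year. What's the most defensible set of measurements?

Weigh all 96 pots, convert the weights to matric potential and penetration resistance with curves for your soil, and measure predawn leaf water potential on a subset. Your partners can then match both using their own curves, since water contents won't transfer between soils. Resistance matters because drying hardens soils by different amounts, and hardening alone can slow growth.

Spend the money first on a pressure plate curve from a service lab, in triplicate at your packing density, at about −10, −30, −100, −200 and −500 kPa. Borrow or buy a small penetrometer (2 mm, 30° cone) and test weighed spare pots across that range. Skip the probes and put the remainder towards a balance that logs to a spreadsheet, which should bring daily weighing and watering to around 90 minutes.

Record each pot's tare, oven-dry soil mass and weight before and after watering, correcting for plant mass with a few spares. Check the wettest treatment with your tensiometers. One or two trips with sealed root zone samples will do for the dewpoint meter, which is only a rough check here because its error is around 50 kPa and it includes salts. If the service lab falls through, use the filter paper method.

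Borrow a pressure chamber for five or six plants per level on three dates, just before rewatering. Report those readings with the soil potential and resistance ranges, drying rate, pot size, bulk density, vapour pressure deficit and leaf elongation relative to controls. Equal soil potentials can stress plants differently, so the plant readings will confirm the match.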